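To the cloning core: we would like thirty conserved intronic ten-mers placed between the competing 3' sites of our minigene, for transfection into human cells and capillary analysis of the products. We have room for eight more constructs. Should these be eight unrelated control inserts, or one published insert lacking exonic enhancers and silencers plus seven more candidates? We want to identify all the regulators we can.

Your second option rests every call on one supposedly inactive construct. When such a standard has some of the activity being sought, real effects shrink. Fly researchers meet this with inactivated tetanus toxin, their control for neuronal silencing, which can itself weaken larval attraction to pheromones, possibly through indirect toxicity.

For you, the likely error is a raised baseline of distal use. Candidates that suppress the intron-proximal site would look idle, and idle ones would look like enhancers, across the entire set.

Please order the eight controls. A published neutral insert can pass exonic screening and still carry an intronic suppressor, so a candidate that ties with it may be active too. We will screen all eight and their junctions against conserved intronic motifs as well. Transfect each in triplicate, as some inserts alter splicing despite a clean screen. Use their average as baseline, excluding and reporting only those with both a motif and its predicted effect. Then see which hits survive comparison with the most suppressive control left.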